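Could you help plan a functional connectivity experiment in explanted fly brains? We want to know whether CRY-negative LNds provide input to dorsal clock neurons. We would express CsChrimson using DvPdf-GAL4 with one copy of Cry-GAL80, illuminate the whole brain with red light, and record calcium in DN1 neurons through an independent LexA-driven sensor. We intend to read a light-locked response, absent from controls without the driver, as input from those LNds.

Whole-brain illumination reaches every cell carrying the channel, so first narrow down which cells those are. With GFP as the reporter, one Cry-GAL80 copy eliminates DvPdf-GAL4 expression from the fifth s-LNv and the CRY-positive LNd but spares the PDF-positive s-LNvs, which are ordinarily counted as CRY-positive. Their axons run into the dorsal brain, where you will record. It remains unproven that they would carry enough CsChrimson to fire, but your driverless control cannot exclude them.

Start by adding Pdf-GAL80, which on its own represses this driver in PDF neurons. Use a tagged CsChrimson so that you can examine the channel in the actual recording genotype. Stain for the tag and PDF, and scan these brains alongside ones lacking GAL80 at the same unsaturated settings. Look for loss of the tag from s-LNv cell bodies and dorsal axons, and confirm that some LNds retain it.

Until those images are clear, describe any response as coming from a population that may include PDF-positive s-LNvs. Collect the main calcium dataset in the genotype that passes.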